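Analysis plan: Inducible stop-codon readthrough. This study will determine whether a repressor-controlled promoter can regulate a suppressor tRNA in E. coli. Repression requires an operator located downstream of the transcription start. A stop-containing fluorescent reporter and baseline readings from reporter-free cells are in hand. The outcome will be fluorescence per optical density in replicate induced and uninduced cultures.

Most designers would first fuse the tRNA to the operator and leave maturation to RNase P. We will treat that construct as a comparator, because the resulting 5′ extension can silence a suppressor entirely. Background fluorescence in both conditions would therefore say little about the promoter.

Our primary construct will retain the operator and add a hammerhead ribozyme abutting the mature tRNA. Its 5′ arm will base-pair with the start of the tRNA, directing cleavage to the bond preceding the first nucleotide. A processable trailer and terminator will complete the unit.

We will measure both designs, a catalytically inactive ribozyme version and a constitutive suppressor under both conditions. The constitutive control must fluoresce before any negative result is interpreted. We will conclude that cleavage restores function if induced output with the active ribozyme exceeds that of both the direct fusion and the inactive version. Regulation will be reported as induced divided by uninduced output.

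Precedent is limited to one promoter and one tRNA, so rescue will not be presumed. These measurements will not explain why host processing can be inadequate, and a native leader will remain an untested option.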